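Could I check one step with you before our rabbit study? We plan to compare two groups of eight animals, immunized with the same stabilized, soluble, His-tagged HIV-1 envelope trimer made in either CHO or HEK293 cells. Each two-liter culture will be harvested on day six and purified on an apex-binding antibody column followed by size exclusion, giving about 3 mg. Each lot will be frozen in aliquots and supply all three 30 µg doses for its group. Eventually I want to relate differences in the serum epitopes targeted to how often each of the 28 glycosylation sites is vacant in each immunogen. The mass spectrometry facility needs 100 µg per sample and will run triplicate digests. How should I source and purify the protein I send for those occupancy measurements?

What do I need the sample to represent? The rabbits will respond to the protein injected, so the natural choice is the final material from each immunization lot.

Could the apex antibody make that misleading? Such antibodies often depend on particular glycans, so the column may enrich trimers occupied at those sites and mask differences between the cell lines. That would worry me if you were asking what CHO and HEK293 cells secrete. But your immunogens pass through that same column, so any selection is part of what you want to measure. A separate His-tag or lectin purification could include molecules the animals never receive.

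Would I gain anything from a dedicated culture? Occupancy can shift as expression load competes for glycosylation capacity and cells age, so another harvest could differ. Since one frozen lot supplies all three doses for each group, there is no variation between dosing lots to capture, and freezing should not remove glycans.

Is there enough to spare? Each group needs 8 × 3 × 30 = 720 µg. Even if the facility wanted 100 µg for each digest, the total would be 720 + 300 = 1,020 µg out of about 3,000 µg.

Does having only one lot per host undermine the comparison? It limits generalization about the cell lines, because triplicate digests measure only analytical variation. It does not hinder describing these two immunogens, which is your stated purpose.

So what would I send? I would send a 100 µg frozen aliquot from each actual immunization lot, after the apex column and size exclusion and before adjuvant, with no further purification. I am highly confident that this is the right material, and I expect most sites to be largely occupied, with any differences concentrated at a few.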